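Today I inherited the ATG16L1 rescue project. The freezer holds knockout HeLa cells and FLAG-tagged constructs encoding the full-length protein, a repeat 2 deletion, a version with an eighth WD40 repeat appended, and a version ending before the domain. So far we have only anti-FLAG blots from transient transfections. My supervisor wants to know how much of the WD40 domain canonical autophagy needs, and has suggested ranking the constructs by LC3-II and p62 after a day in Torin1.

I should write down predictions first, because damage will not scale with the amount removed. Seven repeats close into one propeller. Taking one out or adding one should leave almost no lipidation, and bafilomycin cannot preserve LC3-II that was never made. Removing the entire domain should be gentler, although induction may lag by hours and resting turnover may fall. After a day in Torin1, that mutant could look healthy. I will add K490A as a comparison that impairs single-membrane lipidation but spares the Torin1 response.

Next I need stable lines at matched expression, with the knockout alongside. Too much ATG16L1 can inhibit autophagy, so my full-length rescue must resemble parental HeLa.

Timing matters most for the truncation. I will starve cells or add Torin1 and collect at 0, 1, 3, 6 and 12 hours, with a further Torin1 sample at 24. At each point, flux equals loading-normalized LC3-II with bafilomycin minus the corresponding value without it. I will follow p62 too. The early points expose a lag, and the late ones separate slow from inactive.

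Basal turnover needs its own experiment. I will give azidohomoalanine for 18 hours, chase short-lived proteins for two, and measure what remains 12 hours afterward. Higher retention means less degradation. I must compare untreated lines with each other, because setting each one's control to 100% would conceal the defect.

Last come FLAG pulldowns before and after induction, probed for FIP200, WIPI2 and ATG5. The repeat 2 mutant may lose FIP200 even though the site is still there. If ATG5 stays bound, I will suspect recruitment. If this mutant is worse than the truncation, interference from the remnant is my first explanation, though misfolding and steric obstruction remain unproven.

The evidence is thin, and other groups see little cost to losing the domain. My own time course must establish whether our cells lag.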